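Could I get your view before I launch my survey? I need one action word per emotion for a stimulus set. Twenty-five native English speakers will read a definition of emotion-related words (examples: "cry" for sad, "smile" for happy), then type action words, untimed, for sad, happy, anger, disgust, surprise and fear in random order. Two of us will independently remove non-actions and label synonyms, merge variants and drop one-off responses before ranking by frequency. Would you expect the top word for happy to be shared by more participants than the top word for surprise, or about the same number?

The comparison depends on how strongly each emotion suggests a single action. Happiness has an obvious leader in "smile", with "laugh" close behind. Surprise divides among "gasp", "jump", "scream" and "shout", while responses such as "shock" may be removed as label synonyms.

Supplying "smile" in the instructions could inflate its count. To create the whole lead, however, the example would have to recruit roughly six to eight people who would otherwise omit it. Smiling is already the prototypical happy action, so perhaps 18 to 22 of the 25 would list it unprompted, leaving room for only a few more. Some may instead avoid repeating the example, but "laugh" would then provide a strong substitute.

Untimed listing could also push both leaders towards the ceiling of 25. People usually stop after a handful of words, though, so the less obvious surprise actions are unlikely to become universal.

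The top word for happy should be shared by more participants, roughly 20 to 24 for "smile" against 11 to 17 for "gasp" or "jump". The example may widen that gap slightly, but it is unlikely to change the ordering or the word selected.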